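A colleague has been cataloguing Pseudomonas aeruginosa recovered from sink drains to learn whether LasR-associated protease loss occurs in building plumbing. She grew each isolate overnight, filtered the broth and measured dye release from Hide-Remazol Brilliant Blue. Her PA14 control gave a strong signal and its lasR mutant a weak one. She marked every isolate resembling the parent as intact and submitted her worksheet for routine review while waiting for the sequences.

The intact labels are premature. Some lasR mutants digest hide about as well as their parents despite having lost most of their activity on casein and elastin. The PA14 result cannot show whether the drain strains behave this way. She should have based her labels on those two substrates, and can do so as follows.

1. Regrow the isolates in replicate under identical conditions for 24 hours. Use medium to bring the filtrates to the same harvest OD600 equivalent, and never refreeze an aliquot.
2. Prepare medium blanks and heated filtrate controls (95°C, 10 minutes). Keep the PA14 pair, and add parent and mutant pairs from clinical or drain backgrounds where available. The substrate problem is known from limited work on clinical strains, so these pairs are her check on how each assay performs here.
3. Place 6 mm paper disks on skim milk agar and add 30 µL of filtrate to each. Following 16 hours at 37°C, measure across the halo and deduct the disk's width.
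4. Suspend 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris containing 1 mM CaCl₂ at pH 7.5. Add 100 µL of filtrate and shake at 37°C for 6–18 hours. Pellet the solids, measure A495 and subtract the blank.
5. Read relative activities from the usable portion of a wild-type dilution curve for each assay. Raw halo ratios will not give enzyme ratios.
6. Before opening the sequences, draw cutoffs in the gaps between proficient and deficient controls, allowing for replicate spread. Label an isolate intact if it keeps both activities and reduced if both are low. A strong hide signal cannot reverse that decision. Retest marginal or mixed results, and give both values if they still disagree.
7. Where a sequence contradicts the label, seek metallic sheen and low 3-oxo-C12-homoserine lactone as support for LasR deficiency. Reproducible exceptions belong in the catalogue.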